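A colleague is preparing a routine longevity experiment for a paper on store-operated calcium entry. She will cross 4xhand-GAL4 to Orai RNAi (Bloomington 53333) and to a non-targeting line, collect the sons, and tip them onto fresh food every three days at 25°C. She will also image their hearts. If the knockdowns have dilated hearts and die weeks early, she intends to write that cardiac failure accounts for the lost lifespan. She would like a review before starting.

The imaging is sound, but the survival comparison would overstate the heart's role. This cross produces many adults with blistered or torn wings, and carrying those wings causes much of the early death in males. Finding a dilated heart in the same genotype does not show what killed it. Orai knockdown with tinC-GAL4 weakens contraction more, yet spares the wings and costs far less lifespan.

She should cut the wings off both knockdown and control males on the day they emerge. Her temperature and transfer schedule can stay, with deaths scored at each transfer. She needs 20–30 males per group, no more than ten per vial, and three independent curves. She should expect less than half of the intact deficit to remain, roughly 12 days.

That remaining loss is real, although clipping does not locate it in the heart. I recommend adding tinC-GAL4 knockdown and control crosses now, clipping those males too, and writing the lifespan conclusion from each driver's deficit against its own clipped controls.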